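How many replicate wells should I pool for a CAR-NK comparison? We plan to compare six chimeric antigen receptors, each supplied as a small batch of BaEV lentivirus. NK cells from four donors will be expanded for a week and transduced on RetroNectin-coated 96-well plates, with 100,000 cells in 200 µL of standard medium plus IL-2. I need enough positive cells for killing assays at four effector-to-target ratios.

Your well count depends on the efficiency of a transfer step whose liquid has simply been carried over from cell culture. Replicating such a step repeats any handicap imposed by that liquid, and uses up scarce material each time.

For BaEV vectors on NK cells, there is such a handicap. Standard medium is about 0.8 centipoise (cP), well under the best viscosity. The reason may involve how long vector stays at its receptors, but that is unsettled. By pooling inefficient wells, you could exhaust a batch before reaching the fourth donor.

Thicken to 3 cP with methylcellulose before fixing the layout. For a CAR, expect around fivefold better transduction than in plain medium, without detectable damage to viability or killing. It beats RetroNectin, and combining them gains nothing, so use uncoated plates. Keep BaEV, as the effect seems to require an envelope with plentiful receptors on the cells.

Make a 3% stock of roughly 56 kDa polymer and measure 0.1–0.8% dilutions at 37°C to find the concentration giving 3 cP. Going thicker loses benefit. Stock volume is final volume × target concentration / stock concentration, with cells and vector counted in the final volume. Pilot a few vector doses, wash at 24 hours, and count viable CAR-positive cells on day nine. Divide the number your assays need by that yield per well.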